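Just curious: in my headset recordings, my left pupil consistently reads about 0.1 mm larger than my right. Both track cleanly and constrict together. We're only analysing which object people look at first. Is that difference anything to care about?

No, that's nothing to care about. Small differences between the pupils are common in healthy people, and 0.1 mm is also small enough to come from the two cameras viewing your eyes at slightly different angles.

Which object someone looks at first depends on gaze direction, and a steady size difference like this won't affect that after calibration. As long as validation shows gaze landing on the right objects, carry on as you are.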